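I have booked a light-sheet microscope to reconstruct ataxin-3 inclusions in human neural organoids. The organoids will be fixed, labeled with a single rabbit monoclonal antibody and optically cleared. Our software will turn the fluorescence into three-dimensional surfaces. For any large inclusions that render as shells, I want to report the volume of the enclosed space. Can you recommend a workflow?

Test whether that space contains protein before measuring it. In fixed HEK293T cells overexpressing mutant huntingtin exon 1, antibody P90 outlines inclusions that antibody PHP9 fills. Your ataxin-3 could behave differently, but the same effect would create false cavities. Co-stain one organoid with your antibody and a suitable ataxin-3 clone from another host species, then compare confocal sections through inclusion centers. If the second clone fills the shells, drop the cavity measurement. If it is faint or also gives shells, leave the interiors uninterpreted and try another clone or epitope retrieval.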